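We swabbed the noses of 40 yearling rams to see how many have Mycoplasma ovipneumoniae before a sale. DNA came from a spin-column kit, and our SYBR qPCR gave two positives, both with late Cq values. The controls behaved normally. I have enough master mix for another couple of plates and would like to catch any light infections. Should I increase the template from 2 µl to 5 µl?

Adding template is the usual way to chase weak positives, but it also adds inhibitors, which columns do not reliably remove from nasal swabs.

Spend those plates running all 40 neat beside a 1:10 dilution, accepting either well with the right melt peak. You might uncover several times more infected rams. Evidence across kits is sparse, so keep neat template if nothing new appears and Cq rises about 3.3.

Don't advertise the negatives as clear, since most carriers can still escape. Swab the nasopharynx, where target is richer and background DNA and inhibition are lower.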